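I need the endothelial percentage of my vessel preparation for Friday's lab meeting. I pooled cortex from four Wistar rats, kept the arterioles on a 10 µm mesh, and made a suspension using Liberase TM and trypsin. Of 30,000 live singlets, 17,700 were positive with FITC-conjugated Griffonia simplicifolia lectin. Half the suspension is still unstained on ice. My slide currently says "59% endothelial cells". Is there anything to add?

Stain the remaining cells for CD31 today, and take your endothelial number from that antibody. Your 59% is probably vascular smooth muscle. The lectin is a familiar endothelial label in mouse brain, but in rat arterioles digested your way it can mark muscle while missing endothelium. Your slide could be counting the wrong cells and overstating endothelium twofold or more.

Combine anti-CD31-PE, lectin-FITC, a viability dye and anti-CD11b on a separate fluorophore. Divide the CD31-positive, CD11b-negative count by all live singlets and multiply by 100 for endothelium. Do the same with lectin-positive cells negative for both antibodies to estimate smooth muscle.

Not every lab sees this pattern, so look at your own plot of FITC against PE. Two separate single-positive clouds support it, whereas many double-positive cells mean the lectin cannot identify muscle by itself.

For Friday, relabel the existing figure "Lectin-positive cells, presumptive vascular smooth muscle (%)". Keep that wording until quantitative RT-PCR on sorted cells shows enrichment of Acta2 and Myh11 and depletion of other lineage markers.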